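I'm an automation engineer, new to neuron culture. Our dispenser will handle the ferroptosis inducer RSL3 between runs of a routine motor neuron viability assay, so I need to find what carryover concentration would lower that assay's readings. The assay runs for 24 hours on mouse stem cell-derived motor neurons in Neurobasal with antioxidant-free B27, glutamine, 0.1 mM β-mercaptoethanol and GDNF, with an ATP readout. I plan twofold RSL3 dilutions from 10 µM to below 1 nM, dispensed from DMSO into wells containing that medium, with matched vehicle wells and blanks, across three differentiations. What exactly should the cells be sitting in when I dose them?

What is this experiment meant to predict? It should tell you how much stray RSL3 lowers the reading in your routine assay. That threshold depends on the medium. So I need a strong reason before changing any ingredient.

Is β-mercaptoethanol such a reason? It helps cells obtain cysteine and can protect them from compounds that block cystine uptake. RSL3 acts further downstream, on the enzyme GPX4, so I expect less protection against it. Could the thiol consume RSL3 directly? RSL3 has a reactive chloroacetamide group. But at 0.1 mM and culture pH, little of the thiol is in its reactive form, so I expect slow loss. Any protection would also apply during real carryover. Removing it would give you a threshold for a different assay.

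What about the B27? The standard supplement contains antioxidants, including vitamin E, that can suppress ferroptosis. Yours omits them, so that concern falls away. Should GDNF or glutamine come out? No, they are part of the routine conditions, and withdrawing them could stress the neurons.

Could the solvent or the readout mislead you? Matched vehicle wells account for DMSO, and blanks account for background. ATP doesn't prove ferroptosis, but you only need to know when the reading falls. The dilution series spans about four orders of magnitude, and three differentiations will show how much sensitivity varies. Even a flat curve would be informative for that range.

I am confident that your plan fits the question. Dose the cells in exactly the routine medium: Neurobasal with antioxidant-free B27, glutamine, 0.1 mM β-mercaptoethanol and GDNF. Use the usual well volume and feeding schedule, and read ATP at 24 hours.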